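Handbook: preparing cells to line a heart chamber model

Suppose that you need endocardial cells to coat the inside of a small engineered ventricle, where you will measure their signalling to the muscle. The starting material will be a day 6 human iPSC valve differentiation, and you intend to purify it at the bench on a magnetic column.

CD144 beads are the customary choice, but they also retain cells bearing the vascular marker CLDN5.

1. Move to a fluorescence sorter and stain for CD144, LEPR and CLDN5, because the last two divide this pool alive.
2. Try collecting live CD144+ LEPR+ CLDN5− cells, since fetal human endocardium is enriched for LEPR RNA and essentially lacks CLDN5 RNA.
3. Save CLDN5+ and total CD144+ cells for qPCR, as enrichment is unproven.
4. Seed your fraction as endocardial-enriched only if it shows more ADGRG6 and ART4 (endocardial) and less PDGFB and A2M (vascular) than both.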